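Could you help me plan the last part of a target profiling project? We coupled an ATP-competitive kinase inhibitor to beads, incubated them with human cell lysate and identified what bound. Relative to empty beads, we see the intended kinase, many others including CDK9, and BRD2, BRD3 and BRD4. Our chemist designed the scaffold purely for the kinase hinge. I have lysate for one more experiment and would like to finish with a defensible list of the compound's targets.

Begin by listing all three BRD proteins as putative direct binders. Scaffolds as different as VI16743 and SB203580 enrich them together, and bromodomains can accommodate inhibitors lacking any obvious acetyl-lysine mimic. Blaming CDK9 would miss this, and BRD2 and BRD3 do not have BRD4's CDK9-recruiting motif.

Then divide your lysate among three dose series, using your compound, JQ1 and a selective CDK9 inhibitor. Your compound establishes only specificity. Keep the direct assignment if JQ1 displaces the proteins and removing CDK9 does not. Switch to indirect capture for any that track CDK9 under its selective inhibitor.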